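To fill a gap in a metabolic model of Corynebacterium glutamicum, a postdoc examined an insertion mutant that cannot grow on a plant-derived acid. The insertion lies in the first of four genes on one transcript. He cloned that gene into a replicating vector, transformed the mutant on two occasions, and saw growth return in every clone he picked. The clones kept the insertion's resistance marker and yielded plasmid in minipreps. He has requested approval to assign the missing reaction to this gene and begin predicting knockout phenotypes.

The assignment should wait until we know what else was restored in those clones. If the insertion silences the three later genes, any of them could be responsible for the growth defect. A single crossover between plasmid and chromosome, downstream of the insertion, can put the plasmid promoter and an intact first gene in front of them. The model would then attach the reaction, and its knockout predictions, to a possibly irrelevant gene.

His checks leave this open. The marker survives a single crossover, free plasmid can coexist with an integrated copy, and separate transformations can all end the same way. Adding an empty vector would not settle it, because that vector lacks the shared sequence. The recombination explanation rests on narrow, indirect evidence, and its general frequency is unknown. We recommend the following work.

1. Grow the wild type, mutant, empty-vector strain and rescued clones under conditions that induce the operon and let all of them grow. Assay use of the acid and measure downstream expression in those same cultures, by immunoblot or RT-qPCR against genes absent from the plasmid. This is the most important measurement.

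2. Examine the rescued clones' chromosomes. Primers outside the cloned region will reveal repair by double crossover. A vector primer paired with a chromosomal primer, or a Southern blot, will reveal integration.

3. Read the results together. Recovery without downstream expression shows that the first gene suffices for rescue. Recovery with downstream expression supports only an operon-level annotation.

4. In the latter case, give the mutant only the three later genes, confirm that they are expressed, and test growth again.

5. Compare any other available alleles. Normal growth despite an equally polar insertion that spares the first gene's function would argue against downstream loss as the sole cause.

His candidate may still be correct, but the model should list the gene as unresolved for now.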